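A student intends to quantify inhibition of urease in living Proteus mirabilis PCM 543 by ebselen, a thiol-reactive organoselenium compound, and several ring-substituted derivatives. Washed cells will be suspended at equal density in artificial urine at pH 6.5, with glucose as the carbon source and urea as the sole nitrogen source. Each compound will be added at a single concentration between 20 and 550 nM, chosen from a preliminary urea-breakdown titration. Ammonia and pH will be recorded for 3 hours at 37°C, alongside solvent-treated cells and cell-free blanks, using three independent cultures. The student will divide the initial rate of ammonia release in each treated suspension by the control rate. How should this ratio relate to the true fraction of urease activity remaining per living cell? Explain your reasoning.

My first question is whether less ammonia could simply mean fewer living cells. Ebselen reacts with many thiols and can be antibacterial, but inhibiting the growth of Gram-negative rods generally takes tens of micromolar or more. Even 550 nM is well over tenfold lower, and ring substitution is unlikely to close that gap. To mimic 50% inhibition, a compound would have to kill at least half the cells during the initial-rate window and also silence their urease, which needs no ATP and can keep working after death. That seems very unlikely.

Next I wonder whether assimilation hides some ammonia, since glucose is present and urea is the only nitrogen source. However, active Proteus urease releases ammonia much faster than washed cells can incorporate it, so this should matter only near complete inhibition. Using initial rates also limits differences in growth, new enzyme synthesis and alkalinisation.

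Finally, covalent inhibition takes time to develop, so the earliest readings could understate it. The concentrations were chosen because they already reduce urea breakdown, though, and any appreciable lag would show as curvature in the recorded time course.

I therefore expect the blank-corrected ratio to approximately equal the true fraction of urease activity remaining per living cell. With equal starting densities and essentially unchanged viability, cell number cancels, so a ratio of 0.4 means about 40% activity remaining, or 60% inhibition. That value describes intact cells at the chosen dose and measurement time.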